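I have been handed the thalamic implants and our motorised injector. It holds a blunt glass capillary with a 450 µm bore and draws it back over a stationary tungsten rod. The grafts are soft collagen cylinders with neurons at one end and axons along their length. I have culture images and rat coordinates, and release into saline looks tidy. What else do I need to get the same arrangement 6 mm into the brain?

I should cover the loaded capillary with a sterile polymer sleeve, heat-sealed at the tip and slit three times through the seal. At depth, I will fix the capillary, pull the sleeve upward to split it, and only then retract over the stationary rod.

Saline hides the danger: brain can enter an open bore during descent and crush the graft against the rod before release begins.

This is unvalidated for our glass, so I will rehearse in gel, checking for chipping, then compare freshly implanted grafts with their culture images.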